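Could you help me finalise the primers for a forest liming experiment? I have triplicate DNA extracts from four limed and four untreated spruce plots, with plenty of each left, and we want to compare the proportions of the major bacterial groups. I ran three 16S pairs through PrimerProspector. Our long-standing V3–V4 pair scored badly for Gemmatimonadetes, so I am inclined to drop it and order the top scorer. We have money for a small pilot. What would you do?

Keep your old pair in the pilot. The top scorer may well win, but those scores cannot tell you whether Gemmatimonadetes will come out low or high. Their read share equals their starting share multiplied by their amplification relative to the community average. With forgiving annealing, competitors that match worse, or lineages unlike the database, a predicted shortfall can become a surplus.

First, add plain total mismatch counts to your weighted scores, using a current database. They are more lenient and may agree better with sequencing. Note every group that either method flags.

Next, sequence your triplicate extracts with all three pairs, exactly as you would in the full experiment. Don't split the plots among pairs, because the primer effect could exceed that of liming.

Put most of your effort into qPCR on those same extracts. Measure Gemmatimonadetes, other flagged groups, the dominant groups and total bacteria, using two total assays if possible. Run plasmid standard curves and inspect efficiencies and melting curves. Then calculate, for each group and pair:

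Ratio = read share / (group copies / total bacterial copies).

Take a ratio of 2 as seriously as a ratio of 0.5, judging both against the spread of your triplicates. If several groups look low, see whether one inflated group is squeezing them. Calculate the rank correlation between read and qPCR shares as well.

Before removing any unexpected length peak, classify its reads. Short V3 products often belong to real Alphaproteobacteria.

Finally, choose the pair with the best balance of qPCR agreement, richness at equal depth, repeatability and few chloroplast or mitochondrial reads. Where a disagreement could change your choice, use a mock community or shotgun data, because qPCR primers can mislead too.

Support for these reversals is limited, and their cause is unproven, so don't turn your ratios into correction factors. Your predicted gap could still be real, particularly with 3′ mismatches or stringent annealing.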